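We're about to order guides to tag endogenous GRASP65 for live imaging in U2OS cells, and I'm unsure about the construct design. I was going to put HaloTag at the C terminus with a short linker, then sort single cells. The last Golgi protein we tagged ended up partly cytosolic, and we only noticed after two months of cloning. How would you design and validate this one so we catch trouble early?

Keep HaloTag at the C terminus. GRASP65 attaches to the Golgi through its myristoylated N terminus and by binding GM130, so an N-terminal tag is what would send it into the cytosol. The main change I'd make is to check localization before cloning.

1. Check which GORASP1 isoforms your cells express and that they share the stop codon you're targeting. Sequence that region in your own U2OS stock.
2. Use a flexible glycine and serine linker of about 10 to 15 residues. While the guides ship, express the fusion transiently and inspect the dimmest cells, since overexpression can saturate Golgi binding.
3. Order two or three guides cutting within about 10 to 15 bases of the stop codon. Use a plasmid donor with 500 to 800 base homology arms, remove the native stop, preserve the 3′ UTR and make sure the edited allele can't be recut.
4. Deliver Cas9 ribonucleoprotein and donor by electroporation. After about a week, label with 100 to 200 nM JF646 HaloTag ligand for 30 minutes, wash and sort a positive pool. Set gates using labelled parental cells and a donor-only control.
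5. Make this pool your checkpoint. Image it live, because fixation and permeabilization can hide a cytosolic fraction, then confirm overlap with GM130. Run labelled lysate on a fluorescence gel, looking for one full-length fusion and no free HaloTag near 33 kDa. Proceed only if both look right.
6. Sort single cells, freeze the remaining pool and image clones while they're still in the plate. Sequence both junctions and any untagged alleles, since U2OS is aneuploid. Blot for GRASP65, compare Golgi morphology with parental cells and keep two or three clones.

If you see diffuse signal, first check labelled parental cells for dye background. Free HaloTag suggests cleavage or incorrect integration, while intact but mislocalized protein calls for a longer linker or mNeonGreen instead. Judge this in interphase cells, as the Golgi normally disperses in mitosis.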